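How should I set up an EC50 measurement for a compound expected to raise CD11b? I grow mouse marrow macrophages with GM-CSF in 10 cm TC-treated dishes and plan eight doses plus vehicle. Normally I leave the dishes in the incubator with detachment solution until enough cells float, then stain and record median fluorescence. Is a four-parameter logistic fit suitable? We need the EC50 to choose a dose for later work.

That model suits a sigmoidal response, but change your harvest before collecting the data. Even Accutase, despite its gentle reputation, can lower CD11b staining at 37°C, probably by cleaving the protein. Cells at different doses need not lose the same fraction, so normalizing to vehicle may leave your curve and EC50 distorted.

Keep the dishes out of the incubator. After a rinse in PBS lacking calcium and magnesium, give each 4 mL of room-temperature Accutase and set a timer for ten minutes. Stop when it rings, however many cells are stuck. Transfer the loose ones into cold medium with 10% serum, gently scrape the others into cold PBS, and combine them. Spin for ten minutes at 300 × g, wash, and stain, including a viability dye.

The size of the loss is not well established, so check your antibody at vehicle and top dose. Scrape spare dishes after 15 minutes in EDTA on ice, and calculate Accutase intensity divided by EDTA intensity using matching live gates. If that sits below one by more than replicate scatter, digest for less time or switch to EDTA. Then run the series and fit it.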